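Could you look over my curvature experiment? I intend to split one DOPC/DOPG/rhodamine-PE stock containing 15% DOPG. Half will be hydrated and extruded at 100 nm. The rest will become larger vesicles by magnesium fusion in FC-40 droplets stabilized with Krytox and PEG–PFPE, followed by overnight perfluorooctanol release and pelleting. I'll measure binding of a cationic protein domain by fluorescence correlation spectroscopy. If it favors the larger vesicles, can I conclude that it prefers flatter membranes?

You could be crediting curvature for a charge effect. Extrusion preserves this mix, but the droplet route keeps DOPC and dye only about a third as well as DOPG, more than doubling the anionic fraction.

Compare both preparations with the stock by LC-MS/MS with internal standards. Each lipid's retention is its final-to-initial standardized signal ratio, relative to DOPG's. If the fused batch has shifted, first try a pilot with each target fraction divided by its retention, rescaled to 100%. Remeasure its composition, size and yield, and compare binding once the two finished compositions match.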